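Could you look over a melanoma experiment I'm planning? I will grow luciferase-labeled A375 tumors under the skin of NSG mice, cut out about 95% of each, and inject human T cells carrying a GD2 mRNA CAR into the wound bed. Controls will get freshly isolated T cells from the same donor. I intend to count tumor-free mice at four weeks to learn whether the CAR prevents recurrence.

Your controls may be tumor-free too. In NSG mice with nearly completely resected subcutaneous U87-derived tumors, local unexpanded T cells clear most or all remnants without a CAR. That isn't established for A375, so first randomize mice with matched remnants to saline or mock cells, using your intended donor, preparation and dose, and image for four weeks. Frequent clearance with mock cells alone means your count includes CAR-independent activity.

Activate and expand both preparations for about five days, which in U87 still leaves roughly half of controls clearing. Start by injecting at surgery and on day 5, compare log bioluminescence with same-donor mock cells over days 2–8, and record late outcomes.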